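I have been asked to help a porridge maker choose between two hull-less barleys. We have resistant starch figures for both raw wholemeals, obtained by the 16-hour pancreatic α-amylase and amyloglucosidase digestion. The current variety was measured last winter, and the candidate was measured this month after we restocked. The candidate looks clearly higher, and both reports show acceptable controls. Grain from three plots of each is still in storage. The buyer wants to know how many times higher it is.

I should reassay both barleys together with one α-amylase lot, then repeat with a second lot before quoting any ratio. In wheat wholemeal, the lot alone can double measured resistant starch while kit controls hardly change. That evidence is narrow and does not cover barley, so I need to find out whether my samples behave that way.

First I will look up the lot numbers of the enzyme itself. If they differ or were never recorded, the existing figures are not directly comparable, whatever activity the labels state.

I will reserve enough of two lots, mill all six plot samples identically and measure moisture so that everything is on a dry-weight basis. Every run will carry kit controls plus stored aliquots of normal and high-amylose reference wholemeals. Both lots will digest the same flours over several runs, with all other reagents held constant.

For each flour and run, I will calculate d = ln(second-lot result/first-lot result). The lot factor is exp(mean d), with confidence limits exp(mean d ± t × s/√n). Here s is the standard deviation of d, n is the number of runs, and t has n − 1 degrees of freedom. A shared correction is defensible only if the factors agree across flours. If last winter's lot is gone, I cannot estimate its factor and will rely on the new assays.

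The deciding step is to calculate the candidate-to-current ratio under each lot. One flour may shift more than the other, so running them together does not necessarily cancel the effect. If the ratios disagree, the buyer gets both, with only the conclusion they share.

I would then test starch purified from the same grain with both lots. Agreement for starch alone would point to the flour matrix. It would not tell me which lot is accurate, or give me a value to report for the flour.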